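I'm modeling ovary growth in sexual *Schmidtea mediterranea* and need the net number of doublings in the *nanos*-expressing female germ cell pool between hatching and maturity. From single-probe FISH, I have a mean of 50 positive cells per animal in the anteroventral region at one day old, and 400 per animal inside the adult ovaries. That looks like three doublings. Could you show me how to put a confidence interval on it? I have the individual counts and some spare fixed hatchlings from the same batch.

The usual approach is to bootstrap log2(adult mean/hatchling mean), but here that would put an interval around the wrong value. Only about two fifths of anteroventral *nanos* cells in day-old animals express *piwi-1*, as germ cells do. The others are probably somatic, so your starting pool is too large. Fix that first.

1. Stain the spare hatchlings for *nanos* and *piwi-1* in distinct colors, with DAPI. You need the pair because neoblasts express *piwi-1* too.
2. Take confocal stacks, keeping anteroventral and dorsolateral scores apart and ignoring the eyes.
3. Test the stain. Almost every dorsolateral *nanos* cell should carry *piwi-1*, and neoblasts at the ventral scoring depth should be distinct. Otherwise, apparent negatives may reflect poor detection.
4. Read the channels independently in single sections, accepting cells whose nucleus is ringed by both. Log the other *nanos* cells separately. Don't require *klf4l*, or you will discard close to half the real starting pool.
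5. Calculate f, the double-positive share of anteroventral *nanos* cells. Your starting number is 50 × f.
6. Leave the adult count unscaled, since most *nanos* cells within ovaries are germ cells. Just make sure no ventral yolk progenitors outside the ovaries were included.
7. Compute net doublings as log2[400/(50 × f)].
8. Resample whole animals from the adult, original hatchling and double-stained groups. Recalculate both means, f and the doublings 10,000 times, and take the 2.5th and 97.5th percentiles.

With a provisional f of 0.4, you start from 20 cells. Expansion becomes twentyfold instead of eightfold, or about 4.3 doublings. Treat this as an estimate until you have your own f, because the default has little independent confirmation and applies only at this age. The result describes net growth of the pool, since cells also leave it through differentiation or death.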